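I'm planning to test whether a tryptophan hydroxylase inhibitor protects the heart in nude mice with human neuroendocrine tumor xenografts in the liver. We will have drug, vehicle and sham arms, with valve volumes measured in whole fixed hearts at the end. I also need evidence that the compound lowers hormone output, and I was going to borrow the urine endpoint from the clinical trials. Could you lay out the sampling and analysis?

Build your endpoint around urinary serotonin normalized to creatinine, and confirm that choice in a pilot. Clinical trials use 5-HIAA, but in mice it can sit near baseline even when liver tumors are remodeling the right heart valves. If vehicle and sham animals barely differ, you have almost no tumor signal for your drug to reverse.

1. Run both analytes on urine from a few untreated xenograft mice and shams. Labs have had mixed results, and support for this readout is narrow and does not establish it as a measure of drug response. See which marker separates your groups.
2. Use the pilot sham urine to settle the dilution and quantification limit. Serotonin will be scarce, and treatment may lower it further.
3. Allow about ten mice per arm for every seven you need, since deaths, failed collections and poor scans all cost data. A modest drug effect may require larger arms.
4. Put each mouse in its own metabolic cage for the 24 hours before euthanasia, and freeze the collection promptly.
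5. On assay day, thaw it, clear it at 2,000 × g for ten minutes at 4°C, and lower the pH to 2–3.
6. Determine unconjugated serotonin on a C18 HPLC column with electrochemical detection, calibrating from 50 to 5,000 nM. Assay creatinine from that same collection.
7. Compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. Compare vehicle with sham to establish the excess, then drug with vehicle to assess suppression.
8. Examine individual values against tricuspid and pulmonary volumes, and check that the mitral and aortic valves are unaffected.

Report 5-HIAA too, but don't dismiss the model or the compound because it stays flat. Blood is a poor fallback, since peripheral samples may miss the excess and a needle in the right ventricle endangers your main outcome.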